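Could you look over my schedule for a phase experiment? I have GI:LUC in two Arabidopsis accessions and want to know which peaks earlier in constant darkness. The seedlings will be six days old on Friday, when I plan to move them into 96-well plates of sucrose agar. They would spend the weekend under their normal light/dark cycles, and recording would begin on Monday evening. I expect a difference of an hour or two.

A weekend of recovery is a common choice, but it can shift the very phase you want to measure. Over the first few light/dark cycles in the wells, expect roughly an hour of delay per cycle. By Monday that could exceed your expected difference, and the accessions need not drift equally. Their rhythms may also damp sooner.

Transfer late in Friday's light period and record from that dusk, with both accessions loaded together. If only Monday is available, sow again so that you can transfer six-day-old seedlings on Monday.

Take phase from the second circadian peak. Fit an identical window of three or more cycles by FFT nonlinear least squares, and report the standard deviation of period and the percentage of failed fits. Average relative amplitude error over all seedlings, scoring each failure as 1, so that weak rhythms stay visible.

The size of the delay rests on one laboratory's work. You can check it in your accessions by giving age-matched seedlings zero to three cycles in the wells.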